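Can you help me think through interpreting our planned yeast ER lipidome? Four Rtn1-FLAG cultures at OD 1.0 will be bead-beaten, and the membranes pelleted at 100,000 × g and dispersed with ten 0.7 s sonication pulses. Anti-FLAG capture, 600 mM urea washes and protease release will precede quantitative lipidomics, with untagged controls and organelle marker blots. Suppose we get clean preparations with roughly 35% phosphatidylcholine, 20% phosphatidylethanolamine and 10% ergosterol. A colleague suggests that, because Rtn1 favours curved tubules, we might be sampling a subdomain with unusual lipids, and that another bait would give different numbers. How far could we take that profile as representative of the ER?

I'll start with what your colleague's suggestion requires. Rtn1 does favour tubules and sheet edges, and sonication makes fragments small enough that capture could preserve some local bias. But the lipids would have to be segregated too. The ER is a continuous, fluid membrane in which lipids diffuse across a yeast cell within seconds, and individual lipids have weak curvature preferences. For a tubule roughly 30 to 40 nm wide, I would expect modest sorting, partly cancelling between its oppositely curved leaflets. Moving phosphatidylcholine from 35% to 25%, or doubling ergosterol, would need far stronger segregation. Each captured vesicle also holds thousands of lipids beyond those touching Rtn1, and cortical ER is itself a large share of the organelle.

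I also wonder about attached plasma membrane, since it is rich in sterol. Roughly 5% contamination with membrane containing 40% ergosterol would add about 1.5 points. However, sonication and urea washes should loosen those contacts, and clean marker blots argue against a large contribution. The untagged control separately covers nonspecific binding.

I would take the profile as representative of bulk ER membrane under these growth conditions, and expect another general ER bait to agree within a few points for the major classes, even if the recovered proteins differ more. Describe it as ER isolated through Rtn1, without extending it to minor lipids at contact sites or the inner nuclear membrane. A second bait such as Elo3 would be useful confirmation, but your interpretation need not wait for it.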